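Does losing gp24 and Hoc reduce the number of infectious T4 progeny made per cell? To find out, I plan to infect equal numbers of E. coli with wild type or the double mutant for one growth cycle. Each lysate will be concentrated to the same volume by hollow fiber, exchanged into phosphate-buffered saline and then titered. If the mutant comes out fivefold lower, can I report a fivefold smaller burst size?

No, because that ratio combines phage production with survival during processing. T4 without gp24 and Hoc loses more infectivity in that concentration and exchange step than other tested variants, including wild type. Your design would exaggerate a growth defect or create an apparent one.

The most useful change is to titer the plain lysates, diluting in broth. Plaque assays don't need concentrated phage. After allowing for unadsorbed input phage, burst size is lysate titer × lysate volume divided by the number of infected cells.

If later work requires stocks in saline, process a little of each strain first and find the surviving fraction: titer × volume afterward, over titer × volume beforehand. Plate replicates on the same day. Alongside, hold one sample untouched and another diluted at least 100-fold in the saline for the same time and at the same temperature. Those controls matter because the loss has not been pinned on either the equipment or the buffer. Size exclusion also provides infectious mutant stocks, but prefer it only if that same calculation favors it.

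For your burst-size claim, leave out the cartridge and report the unprocessed counts.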